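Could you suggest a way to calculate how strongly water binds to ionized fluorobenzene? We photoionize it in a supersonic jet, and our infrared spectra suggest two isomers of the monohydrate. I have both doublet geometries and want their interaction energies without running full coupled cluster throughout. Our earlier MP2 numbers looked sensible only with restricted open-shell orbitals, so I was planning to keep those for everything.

Use HFLD, which is Hartree–Fock plus local coupled-cluster dispersion, but take the reference energy from unrestricted Hartree–Fock (UHF):

ΔE_int = E_UHF(complex) − ΣE_UHF(fragments) + E_disp

Counterpoise-correct the UHF part. Only E_disp needs a restricted determinant, so compute it with quasi-restricted orbitals (QROs). Restricted reference energies tend to be less accurate for hydrated aromatic radical cations, and UHF's trouble in MP2 does not carry over.

Inspect ⟨S²⟩ for both complexes and the cation. Only if contamination is strong, with roughly 0.2 above 0.75 as a warning, also compute restricted totals and check against DLPNO-CCSD(T).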